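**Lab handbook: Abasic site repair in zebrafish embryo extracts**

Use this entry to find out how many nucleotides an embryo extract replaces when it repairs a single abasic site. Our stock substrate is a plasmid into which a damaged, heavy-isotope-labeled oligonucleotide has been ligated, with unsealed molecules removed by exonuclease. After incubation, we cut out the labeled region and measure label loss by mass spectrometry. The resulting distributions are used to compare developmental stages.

1. Supercoil half the stock with DNA gyrase and ATP for about three hours at 37°C. Ligated circles are relaxed, which in frog egg extract hides most patches beyond two nucleotides.
2. Mock-treat the remainder, then phenol-extract and precipitate both, so that only topology differs.
3. Verify supercoiling on a chloroquine or intercalator-free gel, because ethidium separates the closed forms poorly.
4. Assay both forms together at every stage, and report them separately. The evidence is limited and the effect varies between extracts, so its size in zebrafish must be measured.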